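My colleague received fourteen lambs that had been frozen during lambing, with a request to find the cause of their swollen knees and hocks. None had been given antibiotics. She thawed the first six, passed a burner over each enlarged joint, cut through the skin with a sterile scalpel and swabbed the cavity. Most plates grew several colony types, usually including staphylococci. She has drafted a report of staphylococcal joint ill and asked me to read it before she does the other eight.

I would hold the report, because these plates may describe the lambs' skin. A passing flame can miss bacteria sheltered in wool and creases, and thawing gives them time to multiply. Even a sterile scalpel then carries them inward.

The main change for the remaining lambs is to disinfect before heating. Thaw them cold, clean off dirt, and wet the site with 70% alcohol. Wait until the wool is completely dry and clear away the bottle and wipes, then flame for 2–4 seconds. Cut with a new blade and swab the synovial membrane, avoiding the wound edges.

Some skin flora will still get through, so begin each lamb with an apparently healthy opposite joint, prepared identically. If staphylococci are about as frequent there, finding them in swollen joints means little. Heavy pure growth from a joint with lesions would be far more persuasive.

This advice rests on limited experience in piglets, and fleece may behave differently. She should record the fraction of mixed cultures in both sets of joints to see how well it works.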